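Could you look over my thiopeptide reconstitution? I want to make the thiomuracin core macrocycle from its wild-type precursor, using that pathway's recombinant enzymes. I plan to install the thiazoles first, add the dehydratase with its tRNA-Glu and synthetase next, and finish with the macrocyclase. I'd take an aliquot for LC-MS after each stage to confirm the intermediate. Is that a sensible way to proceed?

A quick verdict against staging would apply lactazole's problem to the wrong pathway. With wild-type LazA in vitro, installing azoles first leaves the macrocycle with one dehydration too many or too few, so those enzymes go in together. You are making thiomuracin, whose thiazoles do form before its dehydroalanines, and your plan follows that order. Confirm a loss of about 20 Da per thiazole, add the dehydration components, confirm 18 Da per dehydration, and then add the macrocyclase. Go ahead in stages as planned.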